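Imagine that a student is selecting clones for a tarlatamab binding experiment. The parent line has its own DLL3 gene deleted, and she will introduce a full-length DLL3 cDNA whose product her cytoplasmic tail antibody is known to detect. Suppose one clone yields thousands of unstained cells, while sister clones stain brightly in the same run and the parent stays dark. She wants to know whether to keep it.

When can a negative tail stain mislead?

It can mislead in small cell lung cancer patients, whose tumors sometimes respond despite plentiful negative circulating cells. The likeliest explanation is tail splicing that spares the drug's extracellular site, and such samples warrant an extracellular stain.

Does that concern apply to this clone?

No. Its only source of DLL3 is an already spliced cDNA with a detectable product, leaving no alternative tail to miss.

What should she do?

She should conclude that it expresses little or no DLL3, discard it, and continue with the bright clones.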